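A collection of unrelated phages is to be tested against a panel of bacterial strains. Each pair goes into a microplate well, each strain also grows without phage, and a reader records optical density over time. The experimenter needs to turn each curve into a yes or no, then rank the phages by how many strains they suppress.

Integrate every curve from infection to 24 hours, and report killing speed as a separate number. The reason follows from how area accumulates.

Suppose a control rises linearly from near zero to density K at time s, then plateaus. Its area at a later time T is K(T − s/2). An infected culture follows it until time L, after the plateau begins, then drops to a fraction f of K. For T beyond L, the ratio of infected to control area is:

R = 1 − (1 − f)(T − L)/(T − s/2).

Before L, the ratio is exactly 1. The conventional virulence index stops at s, so it must score this phage as inactive. Yet illustrative values of s = 8 hours, L = 12 hours and f = 0.25 give R = 0.55 at 24 hours. A fast killer followed by regrowth also registers, since delaying the same curve by eight hours gives R = 0.6.

This leads to the following procedure.

1. Infect 200 µL of exponential culture at OD600 0.1 with about 0.1 phage per cell, and read every 15 minutes.
2. Divide each 0–24 hour area by that of the same strain's control. Count R below 0.8 as susceptible, provided that cutoff lies outside control variation.
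3. Record speed as the first time the cumulative ratio falls below 0.8.
4. Rescore at s and inspect changed calls for late lysis or regrowth. Pilot a longer run if infected cultures are still falling relative to controls at the end.
5. Confirm hits by plating dilutions of purified phage, trying 0.3% top agar if plaques are invisible.
6. Select for complementary coverage, keeping late lysers, and sequence early to exclude temperate phages.

Evidence for late lysis is limited to a couple of related jumbo phages, and 24 hours is a practical choice. Step 4 shows how much it matters in your collection.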